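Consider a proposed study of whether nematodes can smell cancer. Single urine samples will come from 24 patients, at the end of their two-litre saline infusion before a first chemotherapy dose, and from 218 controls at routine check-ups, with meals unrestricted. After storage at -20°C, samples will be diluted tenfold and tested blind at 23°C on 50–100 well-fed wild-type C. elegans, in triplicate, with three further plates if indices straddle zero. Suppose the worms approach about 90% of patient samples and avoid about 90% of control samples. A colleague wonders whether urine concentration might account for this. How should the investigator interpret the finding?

The worms respond to odorant concentration as well as identity, and odours that attract when dilute can repel when strong. The fixed tenfold dilution preserves any concentration difference between donors.

Ordinary urine flow is roughly 1 mL/min. Two litres of saline over a few hours supplies roughly 10 mL/min, and although much is retained at first, urine flow could plausibly reach 3 to 5 mL/min. With metabolite excretion little changed, patient odorants would be diluted roughly three- to fivefold, so the worms would meet the equivalent of a 30- to 50-fold dilution against tenfold for controls. That could be enough to turn avoidance into approach. Unrestricted meals and drinking mainly add scatter, whereas the infusion shifts every patient and no control. Blinding and extra plates would faithfully reproduce that bias.

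The colleague's concern is well founded. The worms distinguish the two sets of samples, but this cannot be credited to cancer, and dilution is a strong alternative. The investigator should measure creatinine, since infused salt makes osmolality misleading, and retest at matched creatinine across a dilution series, including further-diluted control urine. The decisive comparison uses patient urine collected before any infusion or premedication, under the same conditions as controls.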